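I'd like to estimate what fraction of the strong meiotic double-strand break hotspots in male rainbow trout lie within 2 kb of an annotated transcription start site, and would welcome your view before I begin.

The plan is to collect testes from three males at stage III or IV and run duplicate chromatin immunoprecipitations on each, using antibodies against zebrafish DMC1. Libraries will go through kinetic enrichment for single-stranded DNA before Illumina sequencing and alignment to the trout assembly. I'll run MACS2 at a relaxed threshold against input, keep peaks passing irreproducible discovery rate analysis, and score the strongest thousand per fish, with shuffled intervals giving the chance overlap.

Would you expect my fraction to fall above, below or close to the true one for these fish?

Your signal starts as DMC1 bound to resected ends in early spermatocytes. Other testis cells dilute it, and imperfect antibody cross-reactivity loses some, but neither should sort breaks by distance from a promoter. DMC1 is well conserved, and poor recovery would mostly cost you weak sites.

The more serious possibility is promoter DNA joining along the way. Open chromatin sticks in immunoprecipitations, kinetic enrichment leaves some double-stranded DNA, and reproducible artefacts can survive both input correction and IDR. Trout have functional PRDM9, so I expect a low true fraction, which makes contamination matter. As a rough illustration, a true 8% becomes 10% if one peak in twenty is false and half of those lie at promoters. Doubling it would take about one in five. That is unlikely among the strongest peaks of a successful experiment, since both the antibody and the library chemistry select for DMC1-bound single strands.

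At alignment, you lose hotspots in repeats and nearly identical duplicated regions. This could slightly favour promoters, but most of the duplicated genome has diverged enough to map. Shuffle within mappable sequence so that your chance overlap reflects the same losses.

I would expect your fraction to be close to the true one, probably within a few percentage points, with any error leaning upward. Retain reads bearing the hairpin signature of single-stranded DNA, and confirm that promoter peaks show the offset forward and reverse coverage of resection. If a fish yields fewer than a thousand convincing peaks, score only those.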